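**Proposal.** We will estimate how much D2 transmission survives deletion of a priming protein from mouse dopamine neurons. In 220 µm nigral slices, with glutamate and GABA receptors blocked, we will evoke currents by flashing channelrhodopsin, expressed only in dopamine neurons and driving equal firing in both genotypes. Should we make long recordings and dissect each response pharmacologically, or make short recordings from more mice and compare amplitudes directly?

**Review.** You remove one contributor and measure a downstream total, so I asked whether anything untouched could keep that total up and make the protein seem less necessary. That would require the stimulus to engage a second source. An electrode does so: it fires norepinephrine axons, whose action on D2 receptors can account for about half of the current left in mutants.

Your flashes, however, excite only the cells carrying channelrhodopsin. The norepinephrine axons are present but unstimulated, so long recordings would spend time separating an input that you haven't evoked.

Take the second option. Record one cell per slice, average three stable peaks, and average within each mouse. Report the mutant mean as a percentage of the control mean, bootstrapping mice for the confidence interval.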